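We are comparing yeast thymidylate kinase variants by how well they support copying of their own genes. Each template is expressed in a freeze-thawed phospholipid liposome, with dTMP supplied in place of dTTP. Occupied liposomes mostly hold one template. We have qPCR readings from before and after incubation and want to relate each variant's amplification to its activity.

Amplification depends on available dTTP, which comes from local production, minus escape, plus uptake. Charged nucleotides can apparently pass between these liposomes, so uptake lets even singly encapsulated dead variants replicate. Amplification therefore reflects a variant's own activity only when exchange is small.

To reduce exchange, start with 30 mol% cholesterol, which tightens packing. To measure what remains, encapsulate active and dead templates separately, then incubate them alone and mixed 1:1 after the final thaw, with DNase outside. Divide the dead template's amplification in the mixture by its amplification alone. A ratio reproducibly above one indicates cross-feeding.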